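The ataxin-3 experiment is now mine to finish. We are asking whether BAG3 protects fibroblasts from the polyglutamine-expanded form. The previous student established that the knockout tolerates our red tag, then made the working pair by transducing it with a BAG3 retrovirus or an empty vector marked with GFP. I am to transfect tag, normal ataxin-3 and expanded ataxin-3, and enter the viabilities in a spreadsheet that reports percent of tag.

The tag was tested before the cells were transduced. That leaves me with no evidence that the empty-vector derivative tolerates it, and a knockout with strained proteostasis can become sensitive once it carries a GFP vector. Support for this is slim, and GFP itself may not be the cause, but I can check my own cells directly.

I will add reagent-only wells for the working pair, the untransduced knockout and wild-type cells. At 48 hours I will read dye exclusion, gating on red cells only where DNA was added, then confirm the outcome with common gates. After checking the raw reagent values, I will divide each construct's live fraction by its line's reagent value.

The tag's own score decides whether I can use the spreadsheet. Suppose it halved survival only in the empty-vector cells. Percent of tag would then double their apparent viability and could wipe out a real rescue. Unless it is close to one in every line, I will present all three constructs against reagent. Any claim about the expansion will also need expanded ataxin-3 to fall below normal ataxin-3.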